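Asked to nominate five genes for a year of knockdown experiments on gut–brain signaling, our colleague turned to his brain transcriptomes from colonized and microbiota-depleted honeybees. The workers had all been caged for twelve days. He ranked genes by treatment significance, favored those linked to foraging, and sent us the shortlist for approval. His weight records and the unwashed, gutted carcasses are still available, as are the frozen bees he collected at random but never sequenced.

We cannot approve these targets until he knows each donor's behavioral state. Caged workers of identical age separate into nurse-like and forager-like bees by day 8. State can be associated with around ten times more brain genes than colonization, so a few surplus forager-like bees in one group could produce just this sort of shortlist.

He should extract each carcass, including the unsequenced bees after dissection, in hexane for ten minutes and measure cuticular hydrocarbons by GC–MS. Relative peak areas should be clustered using Euclidean distances and Ward's criterion, with source-hive nurses and pollen foragers identifying the clusters. Lower weights, and smaller hypopharyngeal glands where heads remain, would support the forager-like label.

Next, he should refit expression ~ treatment + state + batch, with cage nested in colony as random effects, and assess overlap between treatment and state genes with a hypergeometric test. Candidates that lose their effect may simply mark maturation.

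Before dropping them, he should test state against treatment in all collected bees with a binomial mixed model. If colonization changes state, adjustment removes some real effect, and we need to see both rankings.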